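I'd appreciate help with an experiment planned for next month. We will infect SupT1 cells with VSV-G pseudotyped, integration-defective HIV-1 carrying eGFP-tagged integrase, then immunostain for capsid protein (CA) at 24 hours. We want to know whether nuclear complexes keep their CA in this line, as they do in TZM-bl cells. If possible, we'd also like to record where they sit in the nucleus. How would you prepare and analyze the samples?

Treat the cells with PF74 before fixation and extract them with methanol afterward. Either step gives clear nuclear CA staining in TZM-bl cells, but SupT1 cells require both. With only one, the signal stays faint or absent, and you could report uncoating when the CA is still there. PF74 probably works by displacing the host protein CPSF6, though that is unproven, and the added need for methanol is unexplained.

1. Divide the infected culture into a PF74 sample, a matched DMSO control and a drug-free sample for localization.
2. At 22 hours, add 15 µM PF74 to the first and leave it for the full 2 hours. Don't assume that the 30-minute pulse that works in TZM-bl cells will do.
3. At 24 hours, fix in 4% formaldehyde for 15 minutes.
4. Permeabilize in 0.5% Triton X-100 for 10 minutes.
5. Extract in ice-cold methanol for 10 minutes, then wash, block and immunostain as usual.
6. Collect z-stacks and segment spots in three dimensions using the integrase channel. Normalize their CA intensity to that of glass-bound virions in the DMSO control.
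7. Compare integrase spots per nucleus between PF74 and DMSO. Labs disagree about whether such doses make spots vanish, and any loss could leave you scoring an unrepresentative subset.

Expect strong nuclear staining, with extranuclear staining unaffected by PF74. Bright cytoplasmic particles therefore can't tell you that the nuclear stain worked. Nor does a bright nuclear spot show that a capsid is intact or how much CA it holds, since several can share one spot.

At this concentration PF74 can open capsids, expose viral DNA and move complexes out of nuclear speckles. Take positions, and any later measurements of integrity or DNA exposure, from the drug-free sample, and judge CA retention from the cells given both treatments.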